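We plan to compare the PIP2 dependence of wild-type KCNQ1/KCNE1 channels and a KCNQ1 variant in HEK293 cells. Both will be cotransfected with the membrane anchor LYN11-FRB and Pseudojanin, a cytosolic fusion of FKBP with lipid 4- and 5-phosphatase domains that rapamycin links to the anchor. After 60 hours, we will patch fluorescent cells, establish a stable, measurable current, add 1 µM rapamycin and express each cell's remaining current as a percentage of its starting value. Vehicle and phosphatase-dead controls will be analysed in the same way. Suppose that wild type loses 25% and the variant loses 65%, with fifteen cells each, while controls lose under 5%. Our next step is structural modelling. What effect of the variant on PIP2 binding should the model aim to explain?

My first reading is weaker binding, since a channel that holds PIP2 loosely should lose more current when the lipid falls. Could rundown or rapamycin itself produce the gap? The controls lose under 5%, so I can drop both. A simple difference in channel number should cancel on normalisation.

But why does wild type lose only 25%? I know KCNQ1/KCNE1 needs PIP2 to open, and I would expect effective Pseudojanin recruitment to remove much more. Perhaps those cells contain little enzyme. That makes me wonder how they were chosen.

Rapamycin only relocates Pseudojanin. The phosphatases are active throughout the 60 hours and can meet the membrane by diffusion, so strongly expressing cells may be depleted before I patch them, though results on such early depletion are mixed across labs. My controls would miss this, because a current that is already suppressed can be perfectly stable and still counts as 100%.

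Would that alone reverse the ranking? On a simple binding curve, with the same lipid levels in both groups, the weaker binder still loses more. However, I also require a measurable current, and that can make the groups different. Suppose wild type is the weaker binder. Its cells with abundant phosphatase are already silent and get discarded, leaving those with little enzyme, which respond modestly to rapamycin. A tighter-binding variant keeps conducting in cells with abundant enzyme, passes my criterion, and then loses 65% when all that enzyme reaches the membrane. So opposite effects on affinity could give these numbers. I haven't shown that this selection occurs, but the small wild-type response makes it a serious risk, and more cells chosen this way would not resolve it.

I need depletion that starts from an undisturbed baseline. I would compare the channels using a voltage-sensitive phosphatase, which is largely inactive at negative holding potentials, applying graded activation and recording starting current density in every fluorescent cell patched, including silent ones. Even that gives apparent affinity, which includes coupling to the gate.

For now, the model has no established binding effect to explain. I'll hold it until that comparison gives me the direction.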